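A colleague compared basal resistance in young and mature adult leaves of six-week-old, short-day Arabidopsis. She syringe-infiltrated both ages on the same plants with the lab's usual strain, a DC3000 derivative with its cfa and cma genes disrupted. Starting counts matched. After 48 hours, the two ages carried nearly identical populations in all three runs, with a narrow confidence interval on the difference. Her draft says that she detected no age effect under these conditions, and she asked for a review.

Her reading is sound. Equal counts deserve suspicion when they come from wild-type DC3000 alone. That strain can grow equally well in young and mature leaves that differ in resistance, probably because its coronatine dampens salicylic acid defenses inside the tissue. The remedy in that case is to infiltrate a coronatine-deficient mutant alongside it and look for extra mutant growth in young leaves.

Her strain, however, has disrupted cfa and cma genes, so it makes no coronatine. She has already made the more revealing comparison, and coronatine cannot explain her result.

She should finish the ordinary analysis by subtracting mean log₁₀ CFU/cm² in mature leaves from that in young leaves, treating run as a block. The paper should give that difference, its confidence interval, the strain genotype and how she staged the leaves.

Laboratories have had mixed results with this age comparison, so finding no effect is credible. She should check that her interval excludes the smallest difference she would consider meaningful. If it does, the sentence can stay as written.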